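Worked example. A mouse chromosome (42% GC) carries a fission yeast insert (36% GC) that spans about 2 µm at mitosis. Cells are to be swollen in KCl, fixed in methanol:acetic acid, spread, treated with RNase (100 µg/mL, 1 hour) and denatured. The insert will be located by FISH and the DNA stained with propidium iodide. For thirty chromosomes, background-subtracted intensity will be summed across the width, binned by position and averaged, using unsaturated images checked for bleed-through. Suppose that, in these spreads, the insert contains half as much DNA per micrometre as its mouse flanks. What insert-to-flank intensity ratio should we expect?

Summing intensity across the width measures dye per unit length, whether the insert is narrower than its flanks or simply less dense. Half the DNA should therefore give half the signal, provided that fluorescence per base is similar and the insert is optically resolved.

Base composition could affect the first condition, but propidium intercalates with little sequence preference, and the difference is only six percentage points. Even if binding were directly proportional to GC content, the ratio would be 0.5 × 36/42, or about 0.43. If it were proportional to AT content, the ratio would be 0.5 × 64/58, or about 0.55. The real effect should be well inside that range, whereas hiding the deficit would require a twofold staining difference.

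Denaturation could also matter, because propidium reports duplex DNA more strongly than single strands. The GC difference corresponds to only roughly 2.5 °C in melting temperature, and FISH denaturation is designed to open both regions. Both then undergo the same incubation and washes. Probe can restore some extra duplex in the insert, but it typically occupies only part of a fixed target, so a modest upward bias is more plausible than a doubling. The RNase treatment should remove the RNA that would otherwise add signal.

Optical blur spreads light over roughly 0.25 to 0.3 µm, compared with an insert length of 2 µm. The brighter flanks will therefore raise the boundary bins while leaving more than a micrometre of the centre essentially unaffected. Aligning the profiles on the FISH signal keeps that plateau from being smeared during averaging. Including the edges would raise the mean ratio by only a few hundredths.

The expected insert-to-flank ratio is about 0.5, best measured by comparing the central insert bins with nearby flanks clear of the boundaries.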